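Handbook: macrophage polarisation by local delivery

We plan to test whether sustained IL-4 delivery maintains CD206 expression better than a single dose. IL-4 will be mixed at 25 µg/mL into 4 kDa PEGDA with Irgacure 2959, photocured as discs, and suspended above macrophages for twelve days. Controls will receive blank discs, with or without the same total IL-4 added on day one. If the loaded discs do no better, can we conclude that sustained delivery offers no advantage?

No, because the discs may deliver almost nothing. Dilute IL-4 cured into this formulation gives under 2% ELISA-detectable release into PBS, probably partly through radical damage. Establish delivery first.

1. Pilot IL-4 discs at 25 µg/mL, measuring release and activity. Concentrated lysozyme's complete release from 575 Da PEGDA does not predict either.
2. Assay IL-4 solutions untreated, illuminated, with unlit initiator, and with light plus initiator. Loss only in the last implicates curing; normal readings leave tethering or trapping possible.
3. Pass a dilute spike through your buffer, tubes and storage, since handling losses can mimic poor release.
4. If cure or gel is implicated, first try loading afterwards, which avoids exposing IL-4 to polymerisation. Wash blank 100 µL, 10% w/v gels in 5 mL PBS for five days, sterilise, and soak each in 500 µL of 2.2 µg/mL IL-4 for 24 hours. Wash and soak at 37 °C.
5. Compare both routes in 2 mL medium with 10% fetal bovine serum, replaced at each sampling, so medium cannot explain a difference.

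Start the macrophage comparison once discs supply enough active IL-4 across twelve days.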